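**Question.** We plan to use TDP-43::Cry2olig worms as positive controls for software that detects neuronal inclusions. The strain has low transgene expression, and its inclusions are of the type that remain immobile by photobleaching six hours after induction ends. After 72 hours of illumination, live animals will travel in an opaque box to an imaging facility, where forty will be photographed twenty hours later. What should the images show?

**Model answer.** The evidence for stability ends well before the sample is used. Until enough time has elapsed, a late event and an impossible one give identical observations. Thus stressed, fatty-acid-producing bacteria can be missing from an overnight plate count yet form colonies days afterward, probably once they have recovered from injury.

The six-hour test is equivalent to that first count, and says little about hour twenty. If clearance occurs in transit, working software could be rejected for missing inclusions that no longer exist.

The timing cannot be deduced, but these inclusions are known to be capable of dissolving at roughly twelve hours despite their earlier immobility. The likeliest result is therefore few neurite inclusions and mainly nuclear fluorescence. Because other laboratories report mixed outcomes, first check separate cohorts at 0, 1, 6, 12, 16 and 24 hours. Without that curve, illuminate at the facility, photograph within six hours of lights-off, and verify the inclusions by eye.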